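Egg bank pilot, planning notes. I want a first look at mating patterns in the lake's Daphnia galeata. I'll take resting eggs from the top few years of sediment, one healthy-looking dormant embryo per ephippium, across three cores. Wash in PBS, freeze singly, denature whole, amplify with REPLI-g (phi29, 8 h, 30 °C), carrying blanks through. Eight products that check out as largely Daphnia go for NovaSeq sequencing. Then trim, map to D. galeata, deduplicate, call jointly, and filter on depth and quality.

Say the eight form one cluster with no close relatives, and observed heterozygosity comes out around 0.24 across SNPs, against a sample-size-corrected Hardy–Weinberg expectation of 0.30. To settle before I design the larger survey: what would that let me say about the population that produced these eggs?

We have a heterozygote deficit of 1 − 0.24/0.30, or F = 0.20. If that turned out to be false, which step would our checks have missed? Blanks and species screening detect contamination, but neither would reveal phi29 copying one allele preferentially.

To explain the whole deficit, we would have to lose one heterozygous call in five. That can happen with single cells or badly degraded DNA. A dormant Daphnia embryo, however, contains roughly a thousand cells or more, so each allele starts in many copies and random imbalances largely average out. Our embryos are also young and healthy-looking. Almost all their template would have to be damaged or inaccessible, which makes dropout on this scale unlikely at well-covered sites.

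Could we instead have pooled distinct populations or year classes? A deficit this large would require strong differentiation, which should show in genome-wide SNPs and fits poorly with one cluster from a few years of sediment.

We could therefore report preliminary evidence of inbreeding among the parents of these eggs. Mating within clones, genetically equivalent to selfing, is a plausible cause, and unrelated eggs are compatible with it because each could come from a different clone. If it were the only cause, the equilibrium rate would be roughly 2F/(1 + F), or one third. We should design the larger survey around individual inbreeding and runs of homozygosity, since within-clone offspring should have long tracts covering about half the genome, while outcrossed offspring should have few.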